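At first glance, I would trust a vessel-tracing program's branch counts if its total lengths were right. But one trained on eye and chick membrane photographs can draw a thick skin vessel as a mesh, possibly because its width and texture are unfamiliar, multiplying the junctions.

I also read that visible cloudiness, a yardstick taken from broth, badly underestimates Bradyrhizobium numbers around colonies in soft agar, perhaps because agar masks cells. Each yardstick is being used beyond the material that defined it.

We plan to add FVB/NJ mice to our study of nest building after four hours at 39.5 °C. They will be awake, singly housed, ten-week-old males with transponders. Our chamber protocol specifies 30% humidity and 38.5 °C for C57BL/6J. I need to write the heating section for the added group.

I too have a yardstick from one source, and it will predict more of the same. C57BL/6J is my training set, or my broth. Should FVB/NJ retain or produce more heat, I would overheat them and blame poor nests on their genes.

That is just a suspicion, but C58/J need only 33.5 °C, fully 5 °C less, and go above 40 °C at our setting, even though they rest cooler. An image can be recounted, whereas overheating can't be undone. So I will start three mice at 33.5 °C, read every five minutes, and climb by 0.5–1 °C only from a plateau below target. Near 40 °C I will lower the setting, and distress or 40.5 °C means removal and cooling.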